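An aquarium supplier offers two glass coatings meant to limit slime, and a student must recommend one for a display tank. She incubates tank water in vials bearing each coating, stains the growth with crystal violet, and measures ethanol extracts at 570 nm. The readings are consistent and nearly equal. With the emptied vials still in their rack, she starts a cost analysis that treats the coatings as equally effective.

Elute the same vials with 10% (v/v) acetic acid before comparing costs.

**Why might equal readings mislead her?**

Slime on one coating may be denser or differently composed and surrender less of its dye to ethanol. That coating could carry more stained material yet read the same. Replication cannot expose this, because every replicate shares the bias.

**How should she measure what was missed?**

She should give every vial, however clean it looks, a volume of acid equal to the ethanol volume. After one hour, she reads at 570 nm against acetic acid, repeating for both coatings if color remains. Using stained, uninoculated coated vials as blanks and standards in each solvent, she calculates mass as blank-corrected absorbance × dilution factor × volume / calibration slope. She reports both fractions and their sum.

**When can she treat the coatings as equivalent?**

She can call their staining equivalent when the confidence interval for the difference in totals excludes any gap worth paying for. The acid may confirm her first impression, but she must measure it to know.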